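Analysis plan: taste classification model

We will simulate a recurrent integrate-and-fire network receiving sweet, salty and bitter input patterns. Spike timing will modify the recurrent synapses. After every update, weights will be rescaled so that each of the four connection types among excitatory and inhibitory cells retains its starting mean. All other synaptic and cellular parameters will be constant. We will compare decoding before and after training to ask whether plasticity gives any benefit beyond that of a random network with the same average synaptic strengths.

The untrained network will serve as the control. An additional control is needed when training changes the balance of inhibition and excitation. In simple simulated classification where plasticity strengthens inhibition, a never-trained random network set to the final balance recovers nearly all of the improvement, even though freezing and shuffling the trained weights sends accuracy to chance.

Our rescaling holds every connection type at its initial mean. Because decay times and resting and reversal potentials are also constant, the ratio of inhibitory to excitatory strength ends where it began. The untrained baseline is therefore already matched, and adjusting its inhibition would mean multiplying by one.

For each seed, we will present identical taste inputs to the initial and trained networks. We will fit a separate readout to each and score it on responses withheld from fitting. The primary outcome will be trained accuracy minus initial accuracy, reported with its spread across seeds. We will interpret a consistent improvement as a benefit of plasticity beyond average synaptic strength, and proceed with this two-network comparison.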